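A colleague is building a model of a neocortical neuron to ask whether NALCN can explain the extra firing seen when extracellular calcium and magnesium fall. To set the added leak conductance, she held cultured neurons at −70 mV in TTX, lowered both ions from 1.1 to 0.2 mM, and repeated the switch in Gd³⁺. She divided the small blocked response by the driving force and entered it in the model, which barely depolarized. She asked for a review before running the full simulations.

Most people would start as she did, by measuring at the voltage the model rests at. In neocortical neurons, however, low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. Near rest it cancels part of the inward NALCN current, so her conductance could be as little as a third of the true value. She should derive it from −100 mV, where the opposing current appears minimal.

1. Keep 1 µM TTX present, since low divalents move sodium window current toward rest.
2. From −70 mV, give 50 ms steps from −100 to −50 mV in 10 mV increments. Leave leak subtraction off and average each step's last 5 ms.
3. Record in both divalent solutions, then in both with 10 µM Gd³⁺.
4. For each cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Look for reversal well below 0 mV or a transient outward current at −60 to −50 mV. Either indicates contamination. The evidence for this unidentified current is limited, and if D(V) is linear and projects to zero near 0 mV, her original value stands.
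6. Confirm that D(V)/V levels off at the most negative steps. Otherwise, try lower voltages and regard the parameter as unresolved.
7. With reversal at 0 mV, use g = D(−100)/(−100 mV). The added current at −70 mV is then 0.7 × D(−100), which she should report beside the measured net current.

The simulations must not treat this conductance as a maximum. Scaling assumes an ohmic channel, yet NALCN in cell lines can lose conductance with hyperpolarization, which could leave the estimate nearly threefold low. Inward current that decays during a step is a warning, although flat traces do not prove constant conductance. Other Gd³⁺-sensitive currents could instead inflate the value, so firm attribution needs knockdown or knockout. She should simulate values on both sides before judging NALCN's role.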